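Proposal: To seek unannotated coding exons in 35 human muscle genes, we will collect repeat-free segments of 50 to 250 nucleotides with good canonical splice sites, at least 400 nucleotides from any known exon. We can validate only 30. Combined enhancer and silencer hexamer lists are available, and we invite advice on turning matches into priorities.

Review: This is a search for local features across uneven terrain. In any such search, height alone confuses a peak with a plateau.

Here a plateau would be an intron with favourable motif content all along it. Simply tallying matches inside candidates would spend validation slots on its pseudo-exons, at the expense of real exons in less favourable introns.

I recommend scoring each candidate against its own flanks, because real exons usually differ from theirs and most pseudo-exons don't. The gain is greatest for silencers. Trim the candidate by three nucleotides at both ends and call its motif-covered fraction De. Pass over 20 nucleotides upstream and 6 downstream, then pool the next 100 on each side to obtain Di. For each list, use (De − Di) / max(De, Di). Prioritise enhancer scores above about +0.14 and silencer scores below about −0.22, refining both cutoffs by cross-validation.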